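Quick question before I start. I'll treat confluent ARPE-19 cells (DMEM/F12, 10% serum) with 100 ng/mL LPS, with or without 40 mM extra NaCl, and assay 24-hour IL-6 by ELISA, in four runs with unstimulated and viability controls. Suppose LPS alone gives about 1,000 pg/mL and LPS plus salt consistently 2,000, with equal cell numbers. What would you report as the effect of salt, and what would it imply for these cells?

I'll follow the IL-6 from cell to reading. Equal cell numbers rule out more producers, and the viability controls check for damage. Some IL-6 stays inside cells, is taken up or degrades, but salt would have to prevent the loss of at least half to explain a doubling, which seems unlikely for a readily secreted cytokine in serum. The extra salt then enters the ELISA, where 40 mM, usually diluted further, should barely affect antibody binding. So I read this as increased release.

What are the cells responding to? The addition contributes roughly 75 mOsm/kg, about a 25% rise, which could plausibly activate p38 or NFAT5. That is part of what adding salt does, so it leaves the measured effect intact, but it limits any claim about sodium specifically.

I'd report that 40 mM extra NaCl doubles 24-hour IL-6 from LPS-stimulated ARPE-19 cells, from about 1,000 to 2,000 pg/mL, implying greater inflammatory output per cell in high-salt medium. Whether the ions or hypertonicity are responsible needs a test, so I'd add LPS with about 75–80 mM mannitol, matched for osmolality. Salt-only wells would show whether salt amplifies the LPS response or adds its own.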